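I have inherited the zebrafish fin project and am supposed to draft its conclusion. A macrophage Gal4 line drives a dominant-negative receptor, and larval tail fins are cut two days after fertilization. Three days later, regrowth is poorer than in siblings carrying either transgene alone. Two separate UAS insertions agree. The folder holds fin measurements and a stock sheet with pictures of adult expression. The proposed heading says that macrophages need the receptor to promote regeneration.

What these fish show is that blocking the receptor in Gal4-expressing cells impairs regrowth. To get from there to macrophages, I am relying on a stock name and adult pictures. In a wounded larval tail, the line might also be active in neutrophils or skin. Agreement between UAS insertions cannot reassure me, since both go wherever this Gal4 sends them, and the single-transgene siblings say nothing about location.

I need a census of the labeled cells. I will cross the driver to a UAS nuclear reporter, so that overlapping processes do not confuse the count. The larvae must be raised at the same temperature and cut at the same age. I will image the full depth of the tail at amputation and through regrowth, keeping any trunk counts separate.

The essential thing is to identify cells without looking at the reporter. Otherwise I will just call everything fluorescent a macrophage. I can use mfap4 for macrophages, mpx for neutrophils, and surface position and shape for epidermis, with a DNA stain to show every nucleus.

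Then I will reveal the reporter and work out two fractions. Coverage is the labeled cells of a type divided by all cells of that type, and I need it for each type. Specificity is labeled macrophages divided by all labeled cells. I could reach every macrophage and still have poor specificity. I will also compare my totals with published counts for this age, in case my staining misses cells.

If labeling is essentially confined to macrophages, the heading can stay. If neutrophils are substantially labeled too, it must name both, although that would only make neutrophils candidates. To separate them, I would repeat the experiment with drivers for each population, checked in the same way. Poor regrowth with neutrophils spared would support the macrophage claim. For now, my draft will say "Gal4-expressing cells."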